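Dear colleague,

Counting closely paired sister astrocytes is meant to tell a developmental biologist how much division is going on in the mouse cortex. Unfortunately, the count stays high long after division subsides. Pairs move apart more slowly as the tissue matures, and some probably remain together, so old events get scored as new.

Something related troubles those who judge mitochondrial injury by cytochrome c in the cytosol. Microglia probably dispatch that protein in vesicles, so a line that releases more can contain less. Both measurements show what is present, without showing how quickly it is being replaced.

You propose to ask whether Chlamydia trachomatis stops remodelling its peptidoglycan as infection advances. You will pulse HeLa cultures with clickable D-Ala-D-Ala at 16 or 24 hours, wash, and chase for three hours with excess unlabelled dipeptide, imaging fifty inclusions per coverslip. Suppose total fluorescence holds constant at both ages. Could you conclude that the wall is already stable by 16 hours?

Your constant signal resembles that persistently high pair count, which conceals very different rates at different ages. Incorporation answers to pair formation or cytochrome release, and degradation to separation or shedding. If incorporation keeps pace with degradation, you would report stability and miss any developmental change. Unlike those researchers, you are trying to measure removal, so your task is to silence the input.

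Washing won't do that, because these bacteria draw on retained probe, and your competitor reduces this only slightly. At each age, establish that 125 µM MP265, a reversible MreB inhibitor, prevents labelling. Then chase with it, beside vehicle, fixing at 0, 5, 15, 30, 45 and 60 minutes. Call the wall stable only if label survives that block. If it fades, take the drug off parallel wells after an hour, add no probe, and see whether fluorescence has returned 30 and 60 minutes later.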